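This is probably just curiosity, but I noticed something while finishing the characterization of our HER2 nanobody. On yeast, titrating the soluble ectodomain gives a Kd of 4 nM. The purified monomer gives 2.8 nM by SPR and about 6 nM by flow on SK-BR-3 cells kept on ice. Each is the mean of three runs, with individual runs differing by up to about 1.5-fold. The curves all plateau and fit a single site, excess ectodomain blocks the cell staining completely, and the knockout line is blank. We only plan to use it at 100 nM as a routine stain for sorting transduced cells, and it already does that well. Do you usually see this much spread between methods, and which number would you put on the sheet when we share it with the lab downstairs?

Yes, that much spread is normal, and about twofold across three such different methods is very good agreement. It's only a little larger than your variation between runs. SPR uses purified protein on a chip, yeast display tethers the nanobody to a cell wall, and flow measures binding to native HER2 in the cold, with washes before reading. Any of those differences could shift the value this much.

I'd put 2.8 nM on the sheet as the headline Kd, labeled as SPR, since that's the most direct measurement of the purified monomer. Put the cell value beside it, because it's the most relevant one for staining. The entry could read:

- The Kd is 2.8 nM by SPR, with an apparent Kd of about 6 nM on SK-BR-3 cells on ice and 4 nM by yeast display (each the mean of three runs).
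- Staining is completely blocked by excess HER2 ectodomain and absent on knockout cells.
- Use at 100 nM for staining and sorting.

Add your usual incubation time, cell number, buffer and detection reagent, along with the stock concentration and storage conditions. It also helps to give the working concentration by mass, since many people think in antibody units. For a 15 kDa nanobody, 100 nM is 1.5 µg/mL, or slightly more with tags.

At that concentration you'd expect about 94% occupancy using the weakest estimate and 97% using the tightest, so the difference has no practical effect on your sorts. It's ready to share without further experiments.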